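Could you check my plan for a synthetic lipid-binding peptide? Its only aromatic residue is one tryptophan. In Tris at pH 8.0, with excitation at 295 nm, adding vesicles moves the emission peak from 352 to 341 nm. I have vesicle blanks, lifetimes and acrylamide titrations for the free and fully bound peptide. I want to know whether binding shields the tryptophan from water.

Go ahead with ordinary tryptophan analysis. Near pH 8, some protein tyrosines ionize, absorb at 295 nm and emit at 340-345 nm, which calls for a tryptophan-free control. Your peptide has no tyrosine, so this cannot happen.

Subtract the blanks and correct for dilution and acrylamide absorbance. Fit F₀/F = 1 + Ksv[Q], where F₀/F is unquenched over quenched intensity and [Q] is acrylamide concentration. Divide each Ksv by the corresponding unquenched lifetime. A lower value for the bound peptide, together with your blue shift, supports shielding.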